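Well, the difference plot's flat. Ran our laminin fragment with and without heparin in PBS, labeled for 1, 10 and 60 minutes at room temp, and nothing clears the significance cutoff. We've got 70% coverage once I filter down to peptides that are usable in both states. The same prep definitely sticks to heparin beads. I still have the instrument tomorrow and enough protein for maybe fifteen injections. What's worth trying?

Try much shorter labeling with more heparin. Most likely it binds lysine and arginine side chains on loops that are fully exchanged by one minute. Next likeliest is low occupancy after dilution into D2O, since beads can retain even weak binders. Third, the site may be in your missing 30%.

Tonight, check the peptides spanning basic clusters. Uptake already at its maximum by one minute points to timing. Peptides found only without heparin suggest that it interferes with digestion or recovery.

Tomorrow, spend six injections on free and bound triplicates at 10 seconds on ice, roughly equivalent to one second at room temperature. Spend six more at two minutes on ice. Ideally use dp10 or dp12 heparin, at about 50 µM in both the sample and the D2O, and spin the mixture to check that the protein stays soluble. Raise full-length heparin only gradually, since with some proteins an excess causes peptide loss or blanket protection. Check the first bound run, and if you see either, try about five proteins per chain.

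Use the other three injections first, for an undeuterated reference and two test digests of the complex. Try 2 M guanidine after quenching, with TCEP if there are disulfides, then the same with protamine to mop up heparin. If coverage of the basic clusters is already good, keep those two as spares.

If it's still flat, binding may simply leave backbone exchange unchanged. I'd then mutate the basic clusters and compare salt elution from a heparin column, or try lysine footprinting.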